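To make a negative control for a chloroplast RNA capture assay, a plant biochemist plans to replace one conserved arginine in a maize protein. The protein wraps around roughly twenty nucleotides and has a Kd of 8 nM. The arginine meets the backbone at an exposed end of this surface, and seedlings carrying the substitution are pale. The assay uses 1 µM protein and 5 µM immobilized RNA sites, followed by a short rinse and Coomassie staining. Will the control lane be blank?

Work backward from what a blank lane requires. Recovery is the fraction captured multiplied by the fraction retained during rinsing.

At equilibrium, complex C obeys (P − C)(R − C) = Kd × C, where P and R are total protein and sites. Capturing only a tenth of the protein means C = 0.1 µM, so Kd must be 0.9 × 4.9/0.1, or about 44 µM. That is over five thousand times weaker than wild type. Losing one exposed phosphate contact while the rest of the surface remains is very unlikely to cost so much. A tenfold loss still allows about 98% capture.

Without rebinding, retention follows exp(−koff × t), where koff is the dissociation rate and t is rinse time. If wild type retains 90%, the mutant must dissociate about twenty times faster to retain only 10%.

The lane will therefore probably look much like wild type. Pale seedlings may reflect some other job of the arginine. Consider removing several contacts and confirming that the protein still folds. Support for this prediction is thin and laboratories report differing outcomes, so measure each candidate's affinity by titration against trace RNA before adopting it.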